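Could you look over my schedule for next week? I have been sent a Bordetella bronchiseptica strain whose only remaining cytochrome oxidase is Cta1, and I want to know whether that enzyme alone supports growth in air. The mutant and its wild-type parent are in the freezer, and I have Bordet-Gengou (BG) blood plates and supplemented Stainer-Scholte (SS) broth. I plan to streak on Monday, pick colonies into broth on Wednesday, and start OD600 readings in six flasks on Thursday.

Add one passage on SS agar before the broth. Cta1-only colonies taken straight from BG fail in SS broth, yet after growing on SS agar they grow in it at about the wild-type rate. Your schedule could make a sufficient oxidase look inadequate.

Pour plates of your SS medium, with the same supplement and about 1.5% agar. Streak the mutant on BG on Monday and wild type on Tuesday, since they need about 72 and 48 hours at 37°C. On Thursday, check hemolysis and restreak both on SS agar so that their histories match. Look daily, allowing two to three days at first.

Pick three single colonies per strain into separate broth starters and shake them at 37°C. Dilute the grown starters to an OD600 of 0.1 in your six flasks. Take viable counts too, because turbidity hides the loss of viability after about 30 hours.

This advice rests on a qualitative observation in one background, and the cause is unknown. You can check it by inoculating broth equally from both agars.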